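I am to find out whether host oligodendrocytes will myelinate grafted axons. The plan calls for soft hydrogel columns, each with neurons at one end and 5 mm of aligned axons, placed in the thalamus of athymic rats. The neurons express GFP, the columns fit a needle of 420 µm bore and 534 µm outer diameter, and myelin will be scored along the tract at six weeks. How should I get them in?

Rejection is the obvious worry, but athymic hosts largely take care of that.

What holds my attention is that the container also has to make the hole. A hollow tool driven into something soft can fill from the front, and anything already inside is squeezed against whatever lies behind it. Gentle unloading cannot undo what happened on the way down.

In my case, brain could enter the bore and press the column against the plunger, bunching cell bodies and axons lengthwise. Setting the graft flush with the tip would just make it take the load directly. I would have less aligned axon to score, and might blame the oligodendrocytes for ignoring a tract that never arrived in one piece.

Even 420 µm is wide enough to admit tissue, so the tip must travel closed. I'll make a sheath of polyurethane tubing, 559 µm inside and 686 µm outside, heat-seal one end, trim the seal to 0.5 mm and cut three lengthwise slits through it. In a gel phantom, it must survive insertion yet open with a gentle pull. At surgery I'll slide a sterile sheath over the loaded needle, open the dura, descend to full depth and fix the needle. Then I'll pull the sheath up to tear the seal, hold the plunger with a separate arm, and withdraw needle and sheath together.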